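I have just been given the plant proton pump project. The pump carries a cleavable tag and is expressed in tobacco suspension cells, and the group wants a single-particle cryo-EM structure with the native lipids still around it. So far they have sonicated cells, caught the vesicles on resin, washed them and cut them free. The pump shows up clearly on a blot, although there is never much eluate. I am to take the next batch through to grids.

With so little material, I would like to freeze straight after release. But what else will be in that tube? The protease goes in after the washes, and leftover proteins and small fragments may come off too. They could raise the background without being individually visible. A concentrator will not reliably help, since whatever exceeds its cutoff stays with my vesicles.

So I need a sizing column. The vesicles will all run in the void, and that suits me, because anything small enough to enter the beads comes out later. This could decide whether the images are usable at all.

I will keep everything at 4 °C in 50 mM HEPES pH 7.4 and 300 mM KCl. After sonicating 20–25 g of cells, I will clear at 12,000g for 15 minutes, filter at 0.8 µm and take the flowthrough from 10 ml of Q-Sepharose. Affinity binding with 0.5 mM fluorinated fos-choline-8, long washes and protease release come next.

I will set a little eluate aside, take the rest down to 0.5 ml on 100 kDa regenerated cellulose, and spin for 2 minutes at 10,000g. That goes onto a Superose 6 Increase 10/300 in elution buffer, and I keep the void at around 8.5–9 ml. A towering void peak will not mean the run was needless, since scattering inflates vesicle absorbance. Poor recovery would send me to the later fractions for tiny vesicles.

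Then I will concentrate to about 30 µl in a 0.5 ml, 100 kDa unit, put it on ice and freeze without delay. My R1.2/1.3 holey carbon grids, with and without ultrathin carbon, get 30 seconds of glow discharge at 15 mA. Each receives 2.5 µl at 4 °C and 100% humidity, a 5-second wait and a 2–5-second blot before liquid ethane.

The explanation is unproven and I do not know my losses. I will freeze the reserved eluate at matching vesicle concentration and compare contrast, spread and 2D classes in equally thick ice.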